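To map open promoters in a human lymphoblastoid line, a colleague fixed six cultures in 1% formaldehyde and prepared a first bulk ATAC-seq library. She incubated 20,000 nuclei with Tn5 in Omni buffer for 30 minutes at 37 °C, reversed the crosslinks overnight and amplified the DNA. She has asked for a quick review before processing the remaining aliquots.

Raise the 30-minute Tn5 incubation to 55 °C. Although 37 °C is better for native nuclei, fixed nuclei reach only about two thirds of the transcription start site enrichment there that they would at 55 °C. The change favours promoters, while trimming enhancer coverage slightly and adding mitochondrial reads, so allow extra depth. As evidence is limited, confirm it on paired aliquots by dividing peak start-site coverage by coverage 2 kb away. Reads in peaks alone would conceal the difference. Then remake the first library so that all six match.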